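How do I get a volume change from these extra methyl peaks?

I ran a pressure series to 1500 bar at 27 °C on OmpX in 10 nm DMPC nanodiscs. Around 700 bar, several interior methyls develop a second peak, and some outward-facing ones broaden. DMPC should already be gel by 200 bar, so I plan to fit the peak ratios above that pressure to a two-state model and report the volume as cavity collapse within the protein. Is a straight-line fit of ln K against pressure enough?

Taking the phase boundary from pure DMPC is the customary move, but it can be about 600 bar too low for a disc containing a protein. Your new peaks probably appear just as the lipids gel, so the fitted volume could include lipid packing and cannot simply be assigned to a cavity.

A disc this small fits about four lipid shells around the barrel. Simulations indicate that the inner two remain disordered and the rest gel late. The effect resembles lowering the melting point by 10 °C. Before fitting, do the following.

1. Estimate the midpoint with P ≈ s(T − Tm) + ΔP. Using s ≈ 60 bar/°C, Tm ≈ 25 °C and ΔP ≈ 600–650 bar gives 720–770 bar, right where your spectra change.

2. Keep 27 °C, which centers that estimate in your range.

3. Acquire one-dimensional proton spectra of loaded and empty discs roughly every 100 bar, with 15 minutes of equilibration per point. The gap between their sigmoidal inflections in acyl-chain intensity is your offset. Lower the temperature if signals stay strong with no inflection, or raise it if they begin weak.

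4. Repeat a few degrees warmer, where the inflection should occur at higher pressure, and with a low-melting unsaturated analog, where it should be absent. A steady decline does not prove gelation.

5. Label each pressure using the loaded sample. Past its transition, describe the outer lipids as gelled and the protein's immediate layer as probably fluid-like. NMR averages over the shells, so that distinction relies on simulations of scaffold-free bilayers.

6. Overlay the methyl populations on this curve. Check whether intensity lost from an original peak reappears in its partner before blaming relaxation. If the transfer follows the lipid transition at both temperatures, report a change coupled to gelation, and treat any fitted volume as an apparent value for the whole disc.

The starting numbers come from just one protein, lipid and disc size, and should not be extended outside 25–35 °C. Different loading or hydrophobic mismatch could alter or reverse the offset, so trust your own curve.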